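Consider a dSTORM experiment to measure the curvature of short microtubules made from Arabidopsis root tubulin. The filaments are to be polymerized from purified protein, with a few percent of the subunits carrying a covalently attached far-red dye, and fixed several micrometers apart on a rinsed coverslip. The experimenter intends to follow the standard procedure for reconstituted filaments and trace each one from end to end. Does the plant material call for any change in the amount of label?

It does not. Reduced labeling is called for in antibody-stained, whole-mount Arabidopsis roots, where excess fluorescent secondary adds background and worsens localization. Working experience with such roots is that 1-10 µg/mL can leave no clear filaments. Results vary by laboratory, so a secondary concentration near 0.04 µg/mL is checked there against the customary one. The outright failure may come from overlapping blinks among crowded labels or from secondary trapped in tissue.

Neither cause is present in this preparation. The dye is attached directly to a small fraction of the subunits, and the filaments lie well apart in a single plane, so blinks are readily separated. There is no secondary antibody and no tissue in which to trap it. The botanical source of the tubulin has no bearing on the background.

The standard procedure therefore applies. Keep the planned fraction of labeled tubulin, mount the coverslip in oxygen-scavenging buffer with thiol, and record under total internal reflection illumination. Then fit a smooth centerline to each reconstructed filament and calculate its curvature.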